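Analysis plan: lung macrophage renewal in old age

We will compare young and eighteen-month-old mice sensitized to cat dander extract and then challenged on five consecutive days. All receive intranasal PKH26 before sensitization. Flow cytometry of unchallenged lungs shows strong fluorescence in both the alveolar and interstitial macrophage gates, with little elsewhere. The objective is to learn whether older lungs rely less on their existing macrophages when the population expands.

A membrane dye shows which cells hold labeled membrane now, and these need not be the cells first stained. During allergen challenge, dendritic cells can become positive for a time, possibly through engulfment, while monocytes and granulocytes remain negative. Our unchallenged samples and an endpoint check could therefore both pass while the resident share is overstated in between.

1. For each age, we will collect three or four labeled, dander-exposed mice 24 hours after the first challenge, and another group on the day of the fifth. Labeled saline mice will accompany them. An age-matched, exposed mouse without dye will set each threshold, since autofluorescence changes with age.

2. One antibody panel will serve every collection. Dendritic cells, monocytes, neutrophils, eosinophils and both macrophage compartments will be defined before dye is assessed. Low CD68 will distinguish dendritic cells from interstitial macrophages, with which they share CD11c, CD11b and MHCII.

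3. We will tabulate positive cells per lung and the ratio of positive to total cells within each gate, because falling dendritic cell numbers can make the ratio misleading.

4. Initial efficiency will be measured soon after dosing, by age and compartment. The interstitial signal is compatible with successful intranasal labeling, although we will use Siglec-F to assess alveolar carryover.

5. Against those starting values, more macrophages at a similar ratio will point to local proliferation, with Ki67 as supporting evidence. A lower ratio will point to incoming cells or dilution of dye.

6. Validation requires non-macrophage labeling to stay close to controls during challenge at both ages. Should dendritic cells exceed that level, we will repeat the age comparison with tighter gates and require independent evidence of residency.

Little is known about this uptake across ages or allergens, so we will measure its size directly. Collection times are our best estimate of greatest macrophage turnover, and one negative collection will be considered inconclusive.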